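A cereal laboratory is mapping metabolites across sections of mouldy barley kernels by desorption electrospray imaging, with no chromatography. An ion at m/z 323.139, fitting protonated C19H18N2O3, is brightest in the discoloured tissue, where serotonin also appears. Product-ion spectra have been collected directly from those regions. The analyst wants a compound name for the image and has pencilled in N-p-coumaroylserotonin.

Each pixel records mass, which is unchanged when an oxygen moves between an amide's halves. Fragmentation separates those halves, so amine mass = precursor − acyl ion.

Read the acyl ion in the tissue spectra. Coumaroyl, 147.044, leaves 176.095, fitting serotonin. Cinnamoyl, 131.049, leaves 192.090, putting that oxygen on the amine. Both together suggest overlapping compounds.

Sharing a location with serotonin cannot decide this. In beer from Fusarium culmorum-infected malt, this mass can accompany serotonin and broadly resemble coumaroylserotonin, yet yield cinnamoyl. Kernels may differ, so check an extract against the standard by LC-MS/MS.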